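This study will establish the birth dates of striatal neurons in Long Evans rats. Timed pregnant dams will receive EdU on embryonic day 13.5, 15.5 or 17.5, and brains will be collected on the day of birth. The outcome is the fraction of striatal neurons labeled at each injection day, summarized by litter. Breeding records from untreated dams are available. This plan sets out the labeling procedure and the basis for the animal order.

The conventional design would adopt about 50 mg/kg from BrdU protocols and assume normal litters, which risks a shortage of pups. In Sprague Dawley rats, litters are smaller after EdU doses above 25 mg/kg, likely owing to toxicity. A single 25 mg/kg dose between embryonic days 12.5 and 17.5 largely preserves their litters while labeling day-specific populations. Equal tolerance in Long Evans rats has yet to be shown, so the study will begin with a pilot.

1. The first three dams, one per injection day, will each receive 25 mg/kg once. Live births will be compared with untreated records.

2. One pup per litter will provide 50 µm floating sections, which will be permeabilized. Any in situ hybridization will precede EdU detection.

3. Click buffer will be prepared fresh from 0.1 M PBS, 5 mM CuSO4, 1 mM THPTA, 30 mM sodium ascorbate and 25 µM Cy3 azide, in that order, with mixing after each addition. It must be transparent after the ascorbate is added. Sections will be incubated for 30 minutes at room temperature in the dark.

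4. Staining will pass if nuclei are readily counted and their location matches the injection day. The overlying cortex will serve as a reference, since later injections should label more superficial layers.

5. If signal is weak even in regions generated on the injection day, detection will be optimized before any dose increase.

6. If labeling is strong but litters are small, 10 mg/kg will be tested alongside vehicle-injected dams to help distinguish dose from handling. Only anecdote supports detection at that dose, so countable striatal labeling must be confirmed. Whether it yields more pups than 25 mg/kg is an open question, so births will be counted again.

7. If both yield and staining are acceptable at 25 mg/kg, the remaining dams will be ordered and given that dose.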